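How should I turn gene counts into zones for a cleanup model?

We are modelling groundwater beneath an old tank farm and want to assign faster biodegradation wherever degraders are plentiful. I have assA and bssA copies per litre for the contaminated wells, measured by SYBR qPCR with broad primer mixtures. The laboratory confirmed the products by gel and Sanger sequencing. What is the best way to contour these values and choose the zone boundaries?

Hold off on contouring, because you could be mapping unrelated DNA. Broad primers amplify other genes, and SYBR adds them to the count. Your laboratory's checks can miss a varied mixture of similarly sized products, even when most of its distinct sequences are unidentifiable as target.

Request counts from uncontaminated wells and deep sequencing of high, low and clean-well products. Multiply each count by its fraction of target reads as a sensitivity check, and trust only contrasts with background that persist. Even those show just potential, so seek alkylsuccinates or benzylsuccinates before assuming active degradation.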